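To rid yeast of prions, geneticists inhibit a protein called Hsp104 with guanidine. At room temperature, however, the customary dose can also halt growth, possibly by disturbing sterol production. An observer might decide that growth needs Hsp104, although yeast can grow without the gene. Whenever a chemical does two things, its famous target tends to collect the credit for both.

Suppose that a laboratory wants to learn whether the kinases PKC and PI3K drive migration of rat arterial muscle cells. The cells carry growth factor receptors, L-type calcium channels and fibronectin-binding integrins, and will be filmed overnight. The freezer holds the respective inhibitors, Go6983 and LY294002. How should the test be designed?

Read migration for yeast growth, and either inhibitor for guanidine. The twist is that both drugs reportedly affect L-type channels. If movement depends on those channels, which needs checking in these cells, one side effect could masquerade as two essential kinases.

Repeating the experiment won't reveal this, nor will showing that the cells survive and phosphorylation falls. The laboratory should add a chemically unrelated inhibitor for each kinase, such as regularly replenished wortmannin for PI3K, and verify that each works. It should also try activators alone, and block the channels with nifedipine and, separately, diltiazem. If a second inhibitor silences its kinase while cells keep crawling, the original hit should be treated as probably off-target.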